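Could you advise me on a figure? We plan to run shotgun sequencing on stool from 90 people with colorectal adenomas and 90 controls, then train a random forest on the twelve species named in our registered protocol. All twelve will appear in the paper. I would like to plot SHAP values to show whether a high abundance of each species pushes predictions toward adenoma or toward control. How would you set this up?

SHAP suits this figure. It can cause trouble in a different job, where gut microbiome features are cut at the knee of an importance ranking and only those selected in every split are kept. There it leaves shorter lists than Gini importance, sometimes empty ones, at similar accuracy. Labs' results differ on that, so someone building such a list should start with Gini and check it on their own data.

Your protocol fixes the twelve species and you will report them all, so you have no list that could shrink. You also need direction, which Gini importance does not give.

1. Make ten 80/20 train/test splits and fit the forests on each training set.
2. Report the median held-out AUC, so readers know how well the model predicts.
3. Compute SHAP values for the adenoma class on the held-out samples, averaging for anyone held out more than once.
4. Draw one row of points per species, colored by abundance.

Explain in the caption that positive values push the model's prediction toward adenoma, and go ahead with the SHAP plot.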